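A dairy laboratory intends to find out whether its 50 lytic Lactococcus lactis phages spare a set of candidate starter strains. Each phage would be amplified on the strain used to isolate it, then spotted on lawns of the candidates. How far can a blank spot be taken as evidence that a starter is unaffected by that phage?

A spot score arises in two stages: one bacterium makes the particles, and another is exposed to them. The reading is therefore score(phage, producing strain, titre, lawn). Shortening that to score(phage, lawn) requires a fixed titre and assumes that the producer makes no difference.

That assumption fails in temperate Vibrio anguillarum phages, where switching producer can widen the spot range severalfold. Differences can persist despite identical phage genomes, CsCl purification and matching annotated restriction-modification systems in the producers. Lytic dairy phages may or may not behave similarly, and one stock per phage cannot tell you.

To isolate the producer's contribution, vary it alone. Grow one plaque-purified phage on two permissive strains, equalise the titres, and spot 10 μL of each on triplicate lawns. Record two profiles. Include uninfected host lysates and serial dilutions, since a concentrated drop can inhibit a lawn without productive infection. A starter that responds to just one stock cannot be called unaffected.

Run this pilot before regrowing all 50. Add second hosts wherever they are cheap, and extend them across the collection if the profiles disagree.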